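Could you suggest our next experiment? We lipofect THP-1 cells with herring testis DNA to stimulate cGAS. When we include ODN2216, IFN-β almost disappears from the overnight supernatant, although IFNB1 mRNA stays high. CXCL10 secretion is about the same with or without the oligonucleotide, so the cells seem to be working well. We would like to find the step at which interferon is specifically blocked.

Test for a general translational shutdown first. CXCL10 can escape the shutdown caused by transfected G-rich DNA, so its secretion cannot vouch for your cells.

Prepare untreated cells, stimulus plus ODN2216, and stimulus plus an equal mass of a control whose terminal guanines are replaced by thymines. Measure viability in each.

Make polysome profiling your main experiment. About eight hours after transfection, add 100 µg/ml cycloheximide, separate cytosolic lysate on a 10–50% sucrose gradient, and record absorbance at 254 nm. Loss of polysomes indicates global shutdown.

Collect about four fractions and add equal foreign RNA to each before extraction and RT-qPCR. For each transcript, calculate 2^(Ct_spike − Ct_target) in every fraction and divide by the sum across fractions. If IFNB1 moves lighter while CXCL10 moves heavier, CXCL10 is escaping a block that silences interferon.

Repeat with several oligonucleotide batches, since some also lower interferon mRNA and CXCL10. If translation proves normal, turn to secretion, protein stability and assay interference.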